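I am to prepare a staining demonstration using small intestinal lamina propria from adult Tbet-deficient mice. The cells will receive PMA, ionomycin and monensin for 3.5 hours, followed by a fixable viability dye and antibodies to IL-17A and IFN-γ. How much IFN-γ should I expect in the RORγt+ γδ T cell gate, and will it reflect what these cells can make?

Dead cells binding antibody are the usual worry with gut digests, but the dye lets me exclude them.

I pause instead over inferring an ability from one bare condition, since some responses appear only when a second influence is present. Laser flashes that leave undrugged mice unaffected can set them moving under a dopamine blocker, possibly by rousing them. Likewise, wild-type cells of this population look IFN-γ negative unless primed, and 3 hours of IL-23 reveals more producers than IL-12, especially those also making IL-17.

For that to mislead me, though, there must be a capacity to uncover. The primed response requires Tbet, and these mice have none, so IL-23 would not rescue it. I expect negligible IFN-γ and can take that at face value. I'll run the ordinary stimulation as written.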